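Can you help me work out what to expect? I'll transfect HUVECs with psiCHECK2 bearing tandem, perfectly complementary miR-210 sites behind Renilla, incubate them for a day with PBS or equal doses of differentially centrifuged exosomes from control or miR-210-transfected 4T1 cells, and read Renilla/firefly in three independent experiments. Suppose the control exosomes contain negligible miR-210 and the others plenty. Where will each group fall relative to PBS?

I start with the reporter: miR-210 loaded into Ago2 should cleave perfectly complementary sites, lowering Renilla while leaving firefly largely alone. Tandem sites make this sensitive, and a day is a reasonable time for uptake and repression.

Could exosomes lower the ratio nonspecifically? Both luciferases come from one plasmid, so changes in cell number or general expression should mostly cancel. A promoter-selective effect is possible, but it should appear with the equal dose of control exosomes too. To mimic silencing, it would have to be both substantial and specific to the miR-210 preparation, which I think unlikely.

I also wonder about leftover transfection complexes pelleting with the exosomes. If the donors received a synthetic mimic, these could contribute appreciably. They would still deliver miR-210 and lower Renilla, though, so they would affect a claim about the carrier without changing the predicted order.

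With PBS set to 1, I expect control exosomes to sit near 1 and miR-210 exosomes to fall below both. Endogenous HUVEC miR-210 is already included in that baseline. The drop will probably be partial, with its size depending on how much miR-210 reaches the cytoplasm.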